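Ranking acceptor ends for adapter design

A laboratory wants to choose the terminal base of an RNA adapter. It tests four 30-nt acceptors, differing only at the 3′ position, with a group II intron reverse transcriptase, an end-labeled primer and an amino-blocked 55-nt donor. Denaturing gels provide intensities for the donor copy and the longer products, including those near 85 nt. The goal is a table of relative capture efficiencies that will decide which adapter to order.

A ranking requires knowing how much of each band contains adapter. An 85-nt cDNA can consist entirely of donor sequence, since the enzyme can enter a second donor internally. Blocked donor ends remain targets too, and unannealed primer may initiate at template ends. Such background can make a poor adapter look acceptable. Subtracting one no-acceptor lane is only approximate, because each acceptor may compete differently with donor.

For each adapter, divide the longer products into size regions, record their intensities (I), and sequence them with amplification independent of adapter sequence. Determine the share of reads starting with a correctly primed, finished donor copy (c) and the share of all reads in which that copy proceeds into adapter (a). With U as the finished, unswitched signal, including non-templated additions:

Capture (%) = 100 × Σ(I × a) / [U + Σ(I × c)].

Build the table from these values. A hundred independent reads fix a fraction to about ten percentage points, so close rankings need more. The formula lacks validation; compare its implied donor background with the no-acceptor lane before ordering.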